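Dear student,

Many procedures give their best at middling strength and decline beyond it. When a transcription factor on immobilised DNA is used to fish for partner proteins, adding more bait can shrink the catch. Possibly some bait comes loose and keeps the partners in solution.

Similarly, people isolating nuclei from frozen shrimp digestive gland can lose them by adding detergent. Thawing in buffer has already freed the nuclei, which the detergent probably then attacks. Either failure looks like a call for more. This brings me to your project.

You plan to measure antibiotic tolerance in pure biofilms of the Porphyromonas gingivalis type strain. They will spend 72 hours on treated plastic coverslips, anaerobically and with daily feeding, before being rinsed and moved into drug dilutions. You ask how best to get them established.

You have an amount still to choose, and choosing plenty for safety could carry you over the peak. Your inoculum is the counterpart of bait or detergent, and your catch is what clings through the rinse. With too little attached, few survivors could pass for drug sensitivity.

Those examples supply neither a mechanism nor a number. What we know of P. gingivalis, from modest evidence and without an explanation, is that heavy seeding can diminish or prevent its biofilm. Wash a 48-hour culture in PBS and dilute it to an A600 of 0.01 in pre-reduced brain heart infusion with hemin and menadione. Change three-quarters of the medium daily, and stain a spare coverslip before dosing. Should it be bare in a turbid well, try fewer cells before you try more.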